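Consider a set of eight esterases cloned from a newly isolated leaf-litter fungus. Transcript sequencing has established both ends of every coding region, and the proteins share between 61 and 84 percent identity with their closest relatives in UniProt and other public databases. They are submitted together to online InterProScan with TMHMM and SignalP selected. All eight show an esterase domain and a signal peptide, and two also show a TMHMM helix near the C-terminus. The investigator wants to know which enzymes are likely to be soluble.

The usual approach is to sort proteins by the helices in the report, and its weakness is that it assumes the predictor ran. Around 2013, the web service could silently leave out transmembrane predictions for sequences identical to UniProt entries, reportedly because of licensing. Changing one residue restored them. A blank for such a sequence means nothing until a fresh calculation is forced or TMHMM is run directly.

These esterases, however, are at most 84 percent identical to anything deposited. None is an exact match, so the service had to analyze each afresh. There is no reason to alter residues or repeat the job, and the report can be read as it stands.

Interpret the features by position. A hydrophobic stretch coinciding with the N-terminal signal peptide should not be counted as an anchor, whereas a helix following the catalytic domain supports one. Because both termini are established, truncation cannot explain the negatives. Classify the two enzymes with C-terminal helices as predicted membrane-anchored and the remaining six as predicted soluble.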